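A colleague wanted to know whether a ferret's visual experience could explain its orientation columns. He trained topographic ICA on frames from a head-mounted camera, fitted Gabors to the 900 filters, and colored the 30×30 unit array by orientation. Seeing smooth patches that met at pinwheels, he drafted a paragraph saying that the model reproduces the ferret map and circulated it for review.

The claim needs a different figure. Ferret V1 is retinotopic, whereas this array groups filters by correlated energy and preserves position only locally. Patches far apart on it may assign conflicting orientations to one image location.

Drop the badly fitted filters and draw each remaining one as an unsmoothed dot at its Gabor center, with a cyclic color for orientation. Rest the conclusion on that picture, which will probably look like salt and pepper.

To quantify it, form four equal orientation classes, then five, then six. Bin each class's M centers into B equal cells, with B near M, and calculate D = Σ p log(pB) over occupied cells, where p is a cell's share. Rank D among 10,000 uniform random sets of M points in the same area.

Ordinary or low values count against columns, provided the test detects synthetic ones with your unit count, field size and realistic scatter. High values could reflect crowded centers, so compare them with orientation shuffles. Measure pinwheels only if clustering survives.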